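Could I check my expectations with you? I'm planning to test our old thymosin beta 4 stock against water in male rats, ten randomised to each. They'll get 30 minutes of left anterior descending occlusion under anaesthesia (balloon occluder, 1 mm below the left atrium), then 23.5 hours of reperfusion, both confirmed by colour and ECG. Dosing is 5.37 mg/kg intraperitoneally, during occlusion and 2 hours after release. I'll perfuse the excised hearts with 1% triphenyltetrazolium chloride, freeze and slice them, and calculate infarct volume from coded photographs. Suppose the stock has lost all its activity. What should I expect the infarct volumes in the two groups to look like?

The main thing that could separate your groups without any drug effect is occluder placement, because coronary branching varies and colour and ECG confirm ischaemia without measuring its extent. With a fixed landmark and randomisation, though, this adds scatter without favouring either group. If infarct volume varies by roughly 30% between rats, the standard error of the group difference is about 13%, so a spurious reduction of 30–40% would be unusual.

The injections could conceivably act too, but a small intraperitoneal volume of water equilibrates quickly, and a milligram or two of inactive peptide adds a negligible osmotic or nutrient load. Loss of activity alone gives no reason to expect toxicity. Freezing can damage the dehydrogenases that tetrazolium staining needs, but you stain first, and the insoluble formazan stays put. Your long reperfusion also allows ample washout from dead muscle.

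Expect clear, pale infarcts in both groups, with broadly overlapping volumes and similar means. A chance gap of roughly 10–15% in either direction would be unremarkable, and most likely nonsignificant. Re-occluding and injecting dye to measure the area at risk would tighten the comparison, but would not change that expectation.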